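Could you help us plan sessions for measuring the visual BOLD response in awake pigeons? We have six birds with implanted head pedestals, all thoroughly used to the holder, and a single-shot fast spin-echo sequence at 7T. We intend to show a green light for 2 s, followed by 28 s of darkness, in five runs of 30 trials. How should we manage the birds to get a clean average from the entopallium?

Most people would worry about signal loss near the skull's air cavities, but your spin-echo sequence tolerates those.

I would think harder about asking a comfortable animal to spend 75 minutes, mostly in darkness, with nothing at stake. A subject with no reason to watch tends to stop watching, while the analysis goes on counting every trial as a stimulus received. Habituated pigeons close their eyes and doze, so your average would probably understate the waking response, by an amount that isn't established. Throwing out the sleepy trials could leave too few to use.

Give the birds a reward on every trial, even though you have no task for them. The benefit rests on practical experience. With ethical approval, withhold water the night before, and restore free access afterward. Leave the lower jaw free, set a receptacle at the beak tip with one pump to fill it and another to empty it, and confirm that each bird drinks there. Then offer about 0.2 ml for 1 s during every light. With the pedestal rigidly clamped, expect head movement below about 0.05 mm.

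You will be measuring a response to light plus water, and should report it that way. Handle the extra activity by keeping your analysis to the entopallium, which is primary visual tissue, and logging drinking with a piezoelectric sensor under the jaw. If that trace goes quiet, check whether the bird is asleep or has had enough.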